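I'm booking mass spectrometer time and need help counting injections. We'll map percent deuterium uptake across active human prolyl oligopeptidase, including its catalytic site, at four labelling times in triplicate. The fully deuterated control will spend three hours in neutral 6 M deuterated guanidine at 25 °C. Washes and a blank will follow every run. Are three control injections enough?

Carryover usually dominates these schedules, but your washes and blanks cover that. I'd look at the step that relies on a harsh solution to stop an enzyme instantly. If inactivation is gradual, the enzyme goes on destroying material in the meantime. Worms warmed in detergent and proteinase K yield fragmented RNA, probably because their nucleases keep working during slow lysis.

Your protein could be both the attacker and the target, with unfolded molecules being cut by those still folded. Replicates would then share the same gaps, leaving those peptides uncorrected for back-exchange.

Book six injections, three for each of two controls. The evidence is only qualitative, but this enzyme can cleave itself in 6 M guanidine, although it normally takes short substrates, and peptides containing proline and alanine disappear. Pretreat one portion, while folded, with a tight-binding active-site inhibitor, starting at a 13-fold molar excess for 30 minutes at 25 °C, and confirm inhibition by assay. Use that for vulnerable peptides. Give the second portion only solvent, to supply the catalytic peptide, if it survives, which a covalent inhibitor can conceal.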